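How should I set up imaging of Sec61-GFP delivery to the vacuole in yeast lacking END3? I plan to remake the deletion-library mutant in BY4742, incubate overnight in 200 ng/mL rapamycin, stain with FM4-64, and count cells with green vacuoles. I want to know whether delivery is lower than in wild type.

Count dead cells in two fresh knockouts after 3 and 16 h of rapamycin before collecting any images. Remade end3Δ suffers so much overnight that dead cells prevent scoring. The library strain looks considerably fitter, although that is a visual impression from one strain, so don't plan around it. If yours survive, image as intended. If they die, deplete degron-tagged End3 and Pan1 with 250 μM IAA for 90 min, add rapamycin, and compare Atg40-Atg11 colocalization with vehicle controls at 3 h, reporting it as an early ER-phagy step.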